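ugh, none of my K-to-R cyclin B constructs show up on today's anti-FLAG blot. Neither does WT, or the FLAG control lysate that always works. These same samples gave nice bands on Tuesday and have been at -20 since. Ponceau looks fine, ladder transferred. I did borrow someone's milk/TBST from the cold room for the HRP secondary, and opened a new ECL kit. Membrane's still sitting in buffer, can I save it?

Yes, it's very likely saveable. My bet is that the borrowed milk contained sodium azide, which is often added to cold room stocks and inhibits HRP. With the control blank and the transfer fine, your samples are unlikely to be the problem.

First, mix a little of the new ECL and add 1 µL of secondary stock in the dark. If it glows blue, both work and the milk is the main suspect. If it doesn't, repeat with a labmate's working ECL. A glow then implicates your new kit (check that you mixed both components), while no glow means you need another secondary.

Wash the membrane three or four times for 10 minutes in fresh TBST, then add new secondary at your usual dilution in freshly made 5% milk/TBST for an hour at room temperature. Wash three times and develop with ECL that passed the test. There's no need to strip, as the primary should still be bound. If only the ECL was bad, just rinse and redevelop with a working kit.

If it's still blank, check that the secondary matches your anti-FLAG (mouse for M2), then reprobe with fresh primary overnight at 4°C. Failing that, rerun the frozen samples with Tuesday's reagents. Keep the membrane wet meanwhile; it will be fine for several days in the fridge.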